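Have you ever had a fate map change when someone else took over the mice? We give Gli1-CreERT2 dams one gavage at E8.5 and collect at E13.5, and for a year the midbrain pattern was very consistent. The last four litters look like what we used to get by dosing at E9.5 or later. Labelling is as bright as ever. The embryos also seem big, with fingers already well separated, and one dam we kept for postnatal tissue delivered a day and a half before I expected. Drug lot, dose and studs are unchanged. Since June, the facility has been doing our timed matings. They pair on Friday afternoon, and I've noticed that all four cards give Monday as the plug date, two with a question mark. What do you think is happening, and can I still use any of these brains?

Your embryos are almost certainly older than the cards say. My bet is that nobody checks plugs over the weekend, and Friday or Saturday night matings are being recorded as Monday. Your E8.5 gavage would then land at E10.5 or E9.5, with collection at E15.5 or E14.5. That explains the later pattern, the separated fingers and the early delivery together. Ask the facility whether anyone checked on Saturday and Sunday, and what the question marks meant.

You can confirm it by staging whatever bodies or photographs you have against Theiler criteria and your older litters. At E13.5 the digits are still webbed. By E14.5 the fingers are separating while the toes lag behind, and by E15.5 both are separate. If only brains remain, compare cortical plate and cerebellar development with reliably dated sections. Do this blind to the labelling, since dating them by the fate map would be circular.

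The brains are usable, but keep them out of the E8.5 group. Collection was still five days after dosing, so subtract five days from each litter's morphological age and report the induction time as estimated, to about half a day. They can support a later induction series, ideally against brains collected at the same age. Repeat anything on which a precise timing claim rests, and recheck the postnatal litter and any others set up since June.

For the next round, ask for pairing on Monday to Thursday evenings, with checks early each morning and separation on Friday. If a plug is doubtful, separate that female anyway so there is only one possible mating night. Photograph a forelimb and hindlimb at every collection, so each litter carries its own staging record.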